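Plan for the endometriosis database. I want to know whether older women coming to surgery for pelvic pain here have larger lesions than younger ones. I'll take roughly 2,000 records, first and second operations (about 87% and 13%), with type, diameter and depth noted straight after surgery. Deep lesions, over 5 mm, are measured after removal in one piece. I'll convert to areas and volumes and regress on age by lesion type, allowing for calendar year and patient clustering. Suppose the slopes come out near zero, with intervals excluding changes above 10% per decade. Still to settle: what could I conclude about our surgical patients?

Let's put the effect and the measurement on the same scale. A 10% change in volume is about 3% in diameter, or roughly 0.6 mm on a 20 mm nodule. For area, it is about 5% in diameter. Surgeons may round by several millimetres, so could that hide a trend? With lesions spread over many size values, rounding mostly adds scatter, which averages down over hundreds of records and is reflected in our intervals. To cancel a real trend, the error would need to change systematically with age. Prompt recording and adjustment for calendar year leave little reason to expect that.

Next we ask whether the measurement has a ceiling or floor. Deep lesions are removed whole, so their recorded size is not capped by what is visible from the surface. Similar shrinkage after excision at all ages would leave a percentage slope unchanged. The 5 mm boundary could move some lesions between categories and soften slopes within them, but it is unlikely to conceal a broad enlargement of nodules that are often centimetres across. Reporting lesion types by age would show any such shift.

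Then we have second operations, which might involve older women with smaller, recurrent lesions. If their share rose by ten percentage points per decade and their lesions were half the size, they would pull the slope down by roughly 5 to 7% per decade. That takes fairly strong assumptions when they make up only 13% of records, and we can readily confirm the result in first operations alone.

We could therefore conclude that, among women operated on here for pelvic pain, older patients do not have materially larger lesions of a given type, with differences above 10% per decade in the analysed areas and volumes excluded. That describes size at surgery, as we intended. It does not tell us whether an individual woman's lesions grow over time.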